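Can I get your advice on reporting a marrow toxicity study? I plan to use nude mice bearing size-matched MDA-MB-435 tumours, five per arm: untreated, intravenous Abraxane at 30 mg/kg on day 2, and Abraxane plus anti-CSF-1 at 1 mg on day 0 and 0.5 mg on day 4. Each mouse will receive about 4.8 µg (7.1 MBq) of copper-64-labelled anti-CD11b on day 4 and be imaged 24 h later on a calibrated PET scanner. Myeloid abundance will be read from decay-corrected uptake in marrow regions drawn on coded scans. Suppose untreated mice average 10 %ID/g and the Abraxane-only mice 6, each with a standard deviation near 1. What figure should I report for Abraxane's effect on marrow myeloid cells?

Going from 10 to 6 %ID/g is a 40% fall, so I need to ask whether anything besides cell loss could plausibly produce it.

Could Abraxane change delivery or CD11b per cell? Marrow sinusoids admit antibody readily, and 24 hours of uptake softens perfusion differences. Size-matched tumours are unlikely to divert enough extra tracer. Expression could shift, but it would need to fall by roughly 40% or more to explain everything, whereas myeloid loss three days after paclitaxel is expected.

I also wonder about proportionality. The dose is only about 32 pmol, so surviving cells may each capture more tracer, and blood background adds a floor. Both would tend to understate depletion. Partial-volume losses should be similar between arms and largely cancel in the ratio. These effects limit how exactly uptake translates into cell counts, but are unlikely to create the drop.

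I'd report a 40% reduction in marrow CD11b tracer uptake on day 5, with a rough 95% confidence interval of 28–52%, or an absolute fall of 4 %ID/g. I'd interpret that as substantial myeloid depletion and label it as a PET measure. Quoting an exact percentage of cells lost would require CD11b-positive counts per femur.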